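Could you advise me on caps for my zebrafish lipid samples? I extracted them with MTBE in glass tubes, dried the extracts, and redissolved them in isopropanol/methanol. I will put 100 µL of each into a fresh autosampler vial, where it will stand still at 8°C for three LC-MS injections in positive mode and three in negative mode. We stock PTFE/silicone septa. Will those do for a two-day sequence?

Yes, use the ones you stock. Silicone becomes a major contaminant source when repeated punctures crack the PTFE facing and vortexing then washes MTBE over the backing. That situation calls for plain PTFE discs and a conical side-port needle. Your vials will be pierced six times, but they stand still, with the liquid well below the cap, so no solvent washes the damaged septum. Resealing is useful here because it limits evaporation between injections. Keep your normal needle, include your usual solvent blanks, and run the sequence as planned.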